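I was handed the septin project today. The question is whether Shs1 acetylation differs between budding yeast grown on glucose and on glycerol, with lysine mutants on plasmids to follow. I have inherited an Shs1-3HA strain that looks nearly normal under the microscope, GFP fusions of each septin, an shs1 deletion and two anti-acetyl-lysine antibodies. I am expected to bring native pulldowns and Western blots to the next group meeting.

The choice that matters most is which protein carries the tag. Shs1-3HA is tempting, but it could leave me comparing two blank lanes. C-terminal GFP greatly reduces detectable Shs1 acetylation, and the 3 kDa triple-HA tag apparently does too, although poor recovery may contribute there. Normal-looking buds tell me nothing about acetylation. I will leave Shs1 untagged and collect it through Cdc11.

1. I will grow the Cdc11-GFP strain on each carbon source. This bait recovers Shs1 well and runs away from it on a gel.
2. I will lyse under native conditions, bind to anti-GFP beads, and wash in 300 mM sodium acetate with 0.5% NP-40, which the complex tolerates.
3. I will split each eluate between a silver stain and two blots. A 7.5% gel should separate Shs1 from Cdc3, but I need to see that on my own gel.
4. I will read the native Shs1 band with both antibodies, since they recognize different sites. A blank Cdc11-GFP band would be inconclusive, because Cdc11 is now the tagged protein.
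5. I will divide the acetyl signal by the amount of Shs1 recovered before comparing glucose with glycerol.
6. I will put Cdc11-GFP into the deletion strain and confirm that the band disappears.

The plasmid mutants should be untagged too. Their lysines may lie far from the C terminus, but the tail seems to be needed for acetylation elsewhere, so distance does not make a tag safe. Nor should I assume that mapped lysines account for the blot signal.

All this rests on unquantified blots, with no known mechanism, and N-terminal tags are untested. If anyone wants a tagged version later, I will first compare its normalized signal with that of untagged Shs1.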